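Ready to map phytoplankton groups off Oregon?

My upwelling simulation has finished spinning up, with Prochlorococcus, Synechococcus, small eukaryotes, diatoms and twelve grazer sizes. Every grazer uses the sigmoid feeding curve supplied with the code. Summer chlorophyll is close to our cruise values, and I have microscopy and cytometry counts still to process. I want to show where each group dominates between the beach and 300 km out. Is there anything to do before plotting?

Your maps could wrongly put cyanobacteria first and diatoms last, even inshore, despite realistic chlorophyll. That common sigmoid gives all grazers one low-prey refuge, which likely shelters the smallest cells too well.

Replace it with thresholds that grow with grazer volume V (µm³): T = 0.012·V^0.27 mmol C/m³. Subtract T from each grazer's total preference-weighted food, floor the result at zero, and calculate feeding from that remainder. Diatoms can then dominate the coast. Evidence for the scaling is thin, so test both versions against your counts.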